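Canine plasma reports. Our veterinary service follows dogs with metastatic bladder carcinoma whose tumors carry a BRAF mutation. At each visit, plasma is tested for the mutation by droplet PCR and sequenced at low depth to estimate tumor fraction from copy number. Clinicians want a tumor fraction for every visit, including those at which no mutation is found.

1. Never cap tumor fraction using a negative PCR, because it examines only one locus.
2. Sequence healthy dogs outside the reference panel and patients independently known to have low burden. Their scores define our floor, which healthy animals alone may understate. Human pipelines sometimes plateau near 5%, but ours may differ.
3. Report floor-level scores, including zero, as unquantifiable, since tumor DNA may remain.
4. Treat scores well above the floor as plausibly real despite negative PCR. Check them against tumor tissue, because matching gains and losses support a missed signal.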